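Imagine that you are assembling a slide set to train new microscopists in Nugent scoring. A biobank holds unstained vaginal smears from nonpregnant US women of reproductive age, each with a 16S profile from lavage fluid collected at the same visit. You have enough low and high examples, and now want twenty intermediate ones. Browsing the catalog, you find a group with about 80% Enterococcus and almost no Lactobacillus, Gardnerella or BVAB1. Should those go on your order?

Most of us would turn the taxa into cell shapes and add the points, and here that would fill the box with the wrong slides. Missing lactobacilli earn four points and cocci earn nothing, so the sum says intermediate. Yet communities dominated by Enterococcus, like those dominated by Staphylococcus, most often score 0–3. The arithmetic generally works when Lactobacillus, Gardnerella or BVAB1 is abundant, and you have none of them in quantity.

Why the low scores? The cause is untested. A tiny share of reads might still mean a few rods per field, and one to four such rods score 2 if nothing else earns points. Readers might also take other Gram-positive cells for lactobacilli.

So choose your slides by how each kind of community actually scores. First, align the catalog's taxon names with fixed reference profiles, such as the VALENCIA centroids. Then compare sample proportions p with each centroid's proportions q, using the Yue–Clayton similarity, θ = Σpq / (Σp² + Σq² − Σpq). Take the highest, and look over weak matches and near ties. If you have no centroids, the dominant taxon gives a provisional grouping.

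Next, keep all five IV-C subtypes separate, because the group as a whole gives mixed scores. Your candidates should fall in C2, and Staphylococcus profiles in C4. Mark both as probably low.

Now check before you place the full order. Have a small batch from several subtypes stained and scored blind, and tabulate the results, counting donors as well as slides. These subtypes are rare, so our expectations are rough. Revisit surprising slides and count rods and cocci separately. Treat pH as supporting evidence only, and confirm that everyone means 4–6 by intermediate, since some use 4–7. Then order from the subtypes that really yielded intermediate smears.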